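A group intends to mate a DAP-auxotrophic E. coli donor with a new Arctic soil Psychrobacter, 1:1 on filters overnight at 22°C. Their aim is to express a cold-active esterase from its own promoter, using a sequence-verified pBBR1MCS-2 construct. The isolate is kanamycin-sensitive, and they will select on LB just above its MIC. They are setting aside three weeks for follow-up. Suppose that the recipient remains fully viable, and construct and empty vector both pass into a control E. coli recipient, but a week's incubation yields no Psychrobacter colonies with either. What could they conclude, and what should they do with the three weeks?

The plasmid first has to leave the donor. Both versions reach the E. coli control, so the transfer machinery and origin of transfer work, and 22°C is permissive for the donor if that mating was run alike. The Psychrobacter survives, so there are living cells to receive it.

Could the esterase kill those that do? That would not explain the empty vector's failure. Toxicity and promoter activity remain untested, and redesigning the insert would address neither plasmid's disappearance.

Where else could the DNA be lost? It might never cross an unfamiliar envelope. It might enter, become double-stranded and be cut by restriction enzymes. It might survive but fail to replicate, since pBBR1's broad host range does not guarantee this isolate, though laboratories report mixed results in Psychrobacter and the plain vector works in at least one strain. Or it might replicate while expressing too little resistance. Selection just above the MIC makes that last explanation less likely, and a week should accommodate ordinary slow growth.

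Entry, restriction and replication all remain, and each can give the same blank plate. Three weeks spent varying ratios and mating times would mostly address entry, and could never rescue a plasmid that the cell cannot copy.

What would separate these fates while advancing the project? Adding a replication region from a native Psychrobacter plasmid to the existing vector changes maintenance while preserving the marker, transfer origin and existing restriction sites. Success would therefore point strongly to replication and supply a usable vehicle. Obtaining that fragment takes time, but cloning and one round of selection could plausibly fit.

They can conclude only that this backbone gives no detectable transconjugants under these conditions, even without the esterase. They should spend the three weeks adding the native replicon to both plasmids and mating them beside the original vector, confirming any colonies as plasmid-bearing Psychrobacter by PCR. If only the modified versions establish, they should proceed to esterase assays. If all fail, replication is still not excluded, but restriction becomes the next target, and they should sequence the isolate to choose protective methylases for the donor.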